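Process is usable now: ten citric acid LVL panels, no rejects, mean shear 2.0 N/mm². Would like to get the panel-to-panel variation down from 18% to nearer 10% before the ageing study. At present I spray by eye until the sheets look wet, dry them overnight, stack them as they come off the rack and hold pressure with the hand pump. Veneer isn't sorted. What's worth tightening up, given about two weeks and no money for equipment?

I'd start by weighing the binder onto every sheet, because spraying by eye is probably your largest source of variation. Weigh a few sheets sprayed your usual way and make their average the target, so you keep the recipe that works. Then hold each sheet within about 5% of that pickup, weighing immediately and using one batch of solution. If the spray is hard to control, brush or roll on a weighed dose. If you coat one side, mark it and stack so that every joint pairs a coated face with a bare one. A flipped sheet leaves one joint starved and another double coated, which can also bond poorly, at least in poplar.

Next, sort the veneer. Set aside rough, knotty or deeply checked sheets and thickness outliers, then divide the rest into light, medium and heavy. Give every panel the same mix in the same positions, with the lathe checks facing a consistent way. Match the plies beside the tested glue line most closely, since they largely determine the result.

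Overnight drying leaves moisture at the mercy of the weather. Dry to a consistent weight, in an oven at about 60 °C if you have one, and bag the sheets until pressing. At the press, expect the pressure to sag as the wood heats and softens. Mark the target on the gauge and top up every 30 seconds for the first few minutes, then every minute. Keep the loading time constant and let the platens recover between panels.

Before making anything, spend an hour on your existing results. A drift with pressing order suggests temperature or technique, while differences between days suggest moisture. Also compare strips within each panel: if they scatter by 20% and you test only four, that alone produces about 10% variation between panel means. Eight to ten carefully notched strips per panel would help.

Use two days for preparation, three to press six to eight panels, and the remainder for conditioning and testing. Reaching 10% is plausible, though so few panels will give only a rough estimate. If you end up nearer 15%, go ahead anyway, spreading each panel's strips across all the ageing treatments and comparing them with that panel's own unaged controls.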